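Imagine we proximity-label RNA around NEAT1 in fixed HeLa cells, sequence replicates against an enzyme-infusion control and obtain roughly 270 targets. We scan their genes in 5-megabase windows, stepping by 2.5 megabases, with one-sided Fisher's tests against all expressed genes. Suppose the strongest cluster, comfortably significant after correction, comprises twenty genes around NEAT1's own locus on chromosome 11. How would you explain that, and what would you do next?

Paraspeckles assemble on NEAT1 as it is transcribed and often remain near its gene. Neighbouring genes on that chromosome are therefore held close to the labelling enzyme, along with their nascent and recently released transcripts. That would naturally produce a cluster at 11q13.

If this reading proved wrong despite clean controls, I would look first at genomic DNA. Chromatin beside NEAT1 could be labelled and carried into the libraries, creating a local enrichment that diffuse enzyme infusion would not reproduce. However, it would have to survive RNA purification and the usual DNase treatment in amounts rivalling the captured RNA across twenty genes. That is unlikely, and your existing reads can reveal it, since DNA would give coverage on both strands and through intergenic regions.

The other concern is that 11q13 is gene-rich and highly expressed. Your Fisher's test already accounts for the number of expressed genes in each window, while the infusion comparison largely cancels abundance and HeLa copy number. As a rough illustration, 150 genes in the window out of 12,000 expressed would predict three or four targets, against your twenty. Better detection of abundant transcripts is unlikely to close that gap, and removing NEAT1 itself and its neighbour MALAT1 would barely change it.

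I would read the cluster as real spatial proximity to NEAT1's transcription site, and as reassuring evidence that the labelling is local. It does not by itself show that NEAT1 binds or regulates these RNAs. Next, check strandedness and compare intronic and unspliced reads with the control, expecting the cluster to be rich in nascent RNA. Then perform two-colour RNA FISH for NEAT1 and a few cluster members using intronic probes, with an expression-matched non-target elsewhere for comparison. Analyse the remaining 250 or so targets separately when looking for features that recruit RNA to paraspeckles.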